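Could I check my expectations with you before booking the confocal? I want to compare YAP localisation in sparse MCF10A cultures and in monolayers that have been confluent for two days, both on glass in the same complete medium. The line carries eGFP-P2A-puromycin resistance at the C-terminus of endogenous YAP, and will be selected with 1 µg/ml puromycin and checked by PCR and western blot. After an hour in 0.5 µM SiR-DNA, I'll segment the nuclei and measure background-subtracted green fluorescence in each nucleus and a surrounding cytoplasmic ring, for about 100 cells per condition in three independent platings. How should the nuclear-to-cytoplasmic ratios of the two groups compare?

The main thing to consider is whether tagged YAP still moves normally. The eGFP adds about 27 kDa and masks the C-terminal PDZ-binding motif, which can influence localisation. To erase your comparison, though, it would have to override density control almost entirely. That control runs largely through LATS phosphorylation, 14-3-3 binding, the WW domains and TEAD binding, all of which remain available. A modest shift in absolute ratios is plausible, but losing the response is unlikely. Staining parental cells for YAP at both densities would show any shift.

Free eGFP would flatten the difference, but your P2A sits after the fluorophore, so it releases the resistance protein and leaves eGFP on YAP. Your western will confirm this. Endogenous signal will also be fairly dim, so autofluorescence could pull ratios towards one. That should only compress the contrast, and untagged cells will show by how much.

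I'd book the confocal and expect clearly higher nuclear-to-cytoplasmic ratios in the sparse cultures. As rough estimates, sparse cells should be around 1.5 to 2.5, while two-day confluent monolayers should be near or below one, with the most crowded patches lowest and some overlap between individual cells.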